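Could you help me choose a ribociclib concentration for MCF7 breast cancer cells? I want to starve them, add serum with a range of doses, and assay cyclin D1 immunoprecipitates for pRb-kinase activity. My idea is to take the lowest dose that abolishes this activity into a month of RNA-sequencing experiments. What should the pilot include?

Choose the concentration by phospho-pRb in lysate, because your proposed endpoint could push it needlessly high. In serum-restimulated HCT116 K7AS cells, palbociclib reproducibly lowers CDK4 T172 phosphorylation and activity in p21 pull-downs, yet both persist in cyclin D1 pull-downs. That comes from blots without quantification, and whether ribociclib does the same in MCF7 is an open question that your pilot should answer.

Include starved cells and serum plus vehicle alongside the dose series, starting with a 5-hour harvest. Blot some of each lysate for pRb phospho-T826. Support for this readout is informal, so require a rise with serum and a fall with drug. Divide the remaining lysate between cyclin D1 and p21 immunoprecipitations, measure T172 phosphorylation and kinase activity in both, and present each separately.

If phospho-pRb stays high, rework dose and timing. If it falls along with activity in both pull-downs, the disagreement does not apply to your conditions. If it falls while cyclin D1-associated activity remains, take forward the dose that suppresses phospho-pRb, and do not increase it to chase that activity.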